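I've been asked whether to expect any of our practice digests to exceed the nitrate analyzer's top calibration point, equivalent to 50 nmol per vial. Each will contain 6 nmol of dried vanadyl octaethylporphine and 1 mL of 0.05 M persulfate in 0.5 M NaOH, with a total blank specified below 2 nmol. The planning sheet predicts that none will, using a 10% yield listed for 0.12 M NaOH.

Background nitrogen won't push us over, since it amounts to less than 2 nmol.

I do notice that the forecast rests on a different reagent's efficiency, and a reaction that stalls in one mixture can finish in another. That should happen here. In 0.5 M NaOH, persulfate converts nearly all of this pigment's nitrogen without UV, and the weaker recipe probably just lacks base. The sheet's estimate will be about tenfold low.

To change my answer, though, better conversion would have to carry a vial past 50 nmol. Six nanomoles of pigment contain only 24 nmol of nitrogen, so even with the blank we stay below 26. No yield can breach the ceiling. I'll reply that none will exceed it, and we'll use the existing calibration.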